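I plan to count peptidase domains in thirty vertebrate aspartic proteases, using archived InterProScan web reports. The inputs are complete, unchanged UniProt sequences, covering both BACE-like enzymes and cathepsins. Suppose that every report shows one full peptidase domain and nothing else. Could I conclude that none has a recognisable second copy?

Reply: "Nothing else" gives me pause, because a service that recognises an input may supply a saved answer with some analyses missing. Around 2013, InterProScan online could drop transmembrane predictions for exact UniProt matches, probably by that route and reportedly over licensing. Altering one residue brought them back. Your BACE-like enzymes may well have anchors that these reports omit, and calling them soluble would require a fresh calculation or a direct prediction.

Your claim, however, rests entirely on domain matches, which came back normally. Restoring every missing helix would neither add nor remove a peptidase domain. Count from the reports as they stand and, given that result, conclude that each protein has one detectable copy.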